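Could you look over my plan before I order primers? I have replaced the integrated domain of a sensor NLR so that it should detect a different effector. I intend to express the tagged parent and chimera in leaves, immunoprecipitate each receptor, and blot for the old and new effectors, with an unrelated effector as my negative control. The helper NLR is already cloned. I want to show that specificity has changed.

Order primers for one more construct, a receptor with the integrated domain removed and its flanking domains joined. Your chimera retains most of the parent, so the old effector may come down through those shared parts even after a successful switch. An unrelated effector only tests general stickiness.

1. Balance effector accumulation using pilot input blots.
2. From the first co-IP, run the parent, chimera and deletion against both effectors.
3. Test both effectors against the purified replacement domain by calorimetry or analytical gel filtration.
4. Score cell death with the helper, including no-effector and no-helper controls. Let this assay decide whether specificity changed.

If the old effector comes down with the deletion, shows no binding to the replacement domain and fails to activate the chimera, report unproductive association elsewhere in the receptor. If the new effector gains a band, binds directly and triggers death, you have good support for engineered recognition.

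Evidence for this residual association is qualitative and limited to a couple of rice receptors, so let the deletion lane tell you how yours behaves.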